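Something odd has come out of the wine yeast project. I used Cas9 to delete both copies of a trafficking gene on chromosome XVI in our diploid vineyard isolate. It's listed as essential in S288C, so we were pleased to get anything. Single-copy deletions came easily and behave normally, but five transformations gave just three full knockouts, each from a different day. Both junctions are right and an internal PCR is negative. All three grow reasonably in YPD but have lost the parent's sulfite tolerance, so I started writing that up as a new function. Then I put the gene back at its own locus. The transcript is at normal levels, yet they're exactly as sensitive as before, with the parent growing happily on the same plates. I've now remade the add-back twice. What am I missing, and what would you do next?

Your knockouts probably carry a second change that causes the sulfite sensitivity, so I'd pause the write-up and stop remaking the add-back.

My first suspect is loss of heterozygosity (LOH) or rearrangement on XVI, which your PCRs would miss and an add-back wouldn't reverse. That chromosome carries the sulfite exporter SSU1, and wine strains often owe their tolerance to a translocated, highly expressed allele. If your parent is heterozygous, you may have lost that copy.

Cas9 can cause LOH directly. Three survivors from five transformations also suggests that the gene may be essential in your isolate too, and that you selected for LOH, aneuploidy or another suppressor. Either process can recur in independent clones, so don't call the gene dispensable yet.

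I'd sequence the parent, all three knockouts and a few single-copy deletions or unrelated Cas9 edits at about 50x. Compare copy number and shared mutated genes, and plot allele fractions genome-wide at the parent's heterozygous sites. Runs shifting from 0.5 to 0 or 1 reveal LOH even at normal depth. LOH equally common in controls implicates the editing, while LOH confined to knockouts, especially with a shared haplotype, suggests selection.

Meanwhile, measure SSU1 expression and run PCRs for the known VIII/XVI and XV/XVI junctions. If the tolerant allele is missing, restoring it should rescue them.

If the isolate sporulates well, also dissect about 20 tetrads from a single-copy deletion, alongside the parent. Two live spores per tetrad, neither deleted, indicates essentiality.

For the cleanest test, delete both copies while a counterselectable plasmid supplies the gene, and confirm that XVI remains heterozygous. Sensitivity with the plasmid present implicates the editing, while rare, sensitive survivors after plasmid loss implicate suppression and should be sequenced. Freeze your earliest cultures now, since aneuploidies can disappear with passage.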